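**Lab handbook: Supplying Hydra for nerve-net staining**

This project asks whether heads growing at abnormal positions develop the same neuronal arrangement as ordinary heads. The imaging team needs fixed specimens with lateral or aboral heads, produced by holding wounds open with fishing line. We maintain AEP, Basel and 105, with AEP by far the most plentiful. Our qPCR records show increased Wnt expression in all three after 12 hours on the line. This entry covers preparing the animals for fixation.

1. Use Basel, or otherwise 105. AEP induces Wnt genes but makes no lateral heads, and probably no aboral ones.
2. Remove the head and foot just before impalement, because they inhibit ectopic heads.
3. Leave the line for 12 hours to prolong injury, crosswise for lateral heads or lengthwise for aboral heads.
4. After lengthwise threading, cut off the oral half, because its regenerating end suppresses aboral heads.
5. Score a pilot on day four before scheduling staining, because strain evidence is limited and some animals produce only tentacles.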